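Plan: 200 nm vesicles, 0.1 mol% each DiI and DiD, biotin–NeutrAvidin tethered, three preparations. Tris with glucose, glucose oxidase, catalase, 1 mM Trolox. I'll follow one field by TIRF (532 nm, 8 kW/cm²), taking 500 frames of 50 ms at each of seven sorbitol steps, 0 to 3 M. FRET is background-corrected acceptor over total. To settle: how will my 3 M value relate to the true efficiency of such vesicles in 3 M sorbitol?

Each vesicle carries roughly 350 of each dye, and FRET depends on the density of intact acceptors around each donor. Bleaching therefore appears as a smooth drift in the ratio, with no obvious steps.

Could the dyes last the series? Each step takes 25 s, so the field has had 150 s of light before 3 M begins. At 8 kW/cm², a donor is excited a few million times per second, giving roughly a billion excitations overall. Cyanines typically survive roughly millions to a hundred million, even with oxygen scavenging and Trolox. Both dyes should bleach substantially, DiD through transferred energy, and the dose rises in step with sorbitol.

My 3 M value will probably underestimate the true efficiency, because acceptor loss lowers transfer and could mask or reverse a rise from shrinkage. Background subtraction cannot repair this.

I'll cut the power about a hundredfold, take a few frames on a fresh field per concentration, and run seven buffer-only additions to measure residual bleaching or lipid loss. Absolute efficiency also needs leakage, direct-excitation and detection corrections.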